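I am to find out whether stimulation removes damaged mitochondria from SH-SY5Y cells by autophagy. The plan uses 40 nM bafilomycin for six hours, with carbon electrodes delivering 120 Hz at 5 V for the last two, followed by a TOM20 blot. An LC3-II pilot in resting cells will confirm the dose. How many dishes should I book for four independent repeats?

Before counting dishes, I notice that the inhibitor will be approved in one condition and trusted in another. Whenever a treatment is laid on top of a block, it may disturb the block as well as the target. A failed block then looks like a dispensable pathway, and replication only makes that error more convincing.

Here the added treatment is the current. If TOM20 fell despite bafilomycin, I would credit some other route, perhaps wrongly. There is limited but direct evidence that stimulating these cells can bring bafilomycin-raised LC3-II almost back to vehicle levels, for unknown reasons.

So the resting pilot isn't enough, and I need to validate the drug under stimulation. I'll book sixteen dishes, covering vehicle and bafilomycin, each with sham and stimulation, four times over. The drug stays in throughout, and I'll harvest as the current stops, before markers can rebuild. After normalizing LC3-II to a loading control, I'll divide the drug-induced rise under stimulation by the rise under sham. If that ratio is well below one, given the scatter, I can't call any TOM20 loss autophagy-independent.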